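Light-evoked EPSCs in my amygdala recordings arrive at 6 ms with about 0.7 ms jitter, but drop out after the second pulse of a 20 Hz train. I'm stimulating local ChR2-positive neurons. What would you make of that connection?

I'd lean towards a polysynaptic connection, but those numbers don't rule out a direct one. Direct optical EPSCs usually arrive within about 2 to 4 ms, with jitter below roughly 0.5 ms. However, local somata can take several milliseconds to reach threshold, and the dropout could reflect ChR2 desensitisation or strong synaptic depression.

I'd do these checks in order:

- Record cell-attached from ChR2-positive neurons during the same train. If they stop firing after two pulses, the dropout tells you nothing about connectivity. Subtract their spike latency from your 6 ms too, since a remainder of 1 to 2 ms fits one synapse.
- Increase the light and try 1, 5 and 10 Hz, leaving 20 to 30 seconds between trains. A short, fixed latency with reliable following favours a direct input.
- Abolish the response with 1 µM TTX, then add 100 µM 4-AP, increasing towards 1 mM if needed, with 5 to 10 ms pulses. Recovery is strong evidence of a monosynaptic connection.

Failed rescue is less conclusive, because terminals may express too little ChR2. In that case, try raising calcium and magnesium to 4 mM each without the blockers, which tends to suppress polysynaptic recruitment. Until then, I'd simply call it a light-evoked excitatory input.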